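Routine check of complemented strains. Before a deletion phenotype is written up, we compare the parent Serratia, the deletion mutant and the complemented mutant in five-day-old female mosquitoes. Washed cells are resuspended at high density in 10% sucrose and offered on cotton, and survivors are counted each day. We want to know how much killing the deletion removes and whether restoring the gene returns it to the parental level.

1. Divide one cohort into watered and unwatered cups for all three strains and plain sucrose. If only one set is possible, choose watered. Without clean water, an attenuated mutant's hosts may die many days early while the parent's lose comparatively few, concealing much of the phenotype. Sucrose controls stay hydrated and give no warning.
2. Supply sterile water continuously on its own cotton, away from the food, and renew it daily so that it stays clean.
3. Replace all food pads together and keep uninoculated sugar out of exposed cups, so that feeding still delivers bacteria.
4. Confirm uptake, since water can reduce it. Between 24 and 48 hours, selectively culture six guts per group from extra cups. Accept four or more positives if controls have none. Later counts reveal clearance.
5. Compute watered minus unwatered median survival per treatment, and fit a survival model with strain, water, their interaction, cup and cohort. Expected sizes are poorly established, so rely on these estimates.
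6. Present the conditions separately. Judge complementation in watered cups, where thirst alone is unlikely to explain deaths.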